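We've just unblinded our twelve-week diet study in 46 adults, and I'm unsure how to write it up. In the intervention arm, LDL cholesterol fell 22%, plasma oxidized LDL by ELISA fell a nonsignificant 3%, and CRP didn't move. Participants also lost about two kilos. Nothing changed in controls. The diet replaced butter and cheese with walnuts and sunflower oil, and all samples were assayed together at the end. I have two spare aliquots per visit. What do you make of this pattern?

The LDL fall fits replacing saturated with polyunsaturated fat, and flat CRP is unsurprising with so little weight loss. The interesting result is oxidized LDL, which usually tracks LDL but here implies roughly 24% more per unit of LDL cholesterol. I would consider three explanations.

1. The particles may oxidize more readily. This is my best bet, since walnuts and conventional sunflower oil enrich LDL in linoleate. Check that the oil wasn't high-oleic.
2. The estimate may be imprecise. See whether its confidence interval includes a fall near 22%, and whether readings were within the ELISA's working range.
3. Particle number may have fallen less than cholesterol, which apoB would reveal.

Use one aliquot for apoB, fatty acid composition and alpha-tocopherol. Compare oxidized LDL per apoB between arms, and test whether its change tracks linoleate. Reserve the second, if stored at −80 °C, for F2-isoprostanes by mass spectrometry as an independent measure of lipid peroxidation.

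Write it up with the prespecified primary outcome first, using baseline-adjusted differences between arms and confidence intervals. Say that LDL cholesterol fell without a detectable change in oxidized LDL or CRP, and label ratios and new assays exploratory, without claiming harm. Add a weight-adjusted sensitivity analysis, although two kilos would explain little of the LDL fall.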